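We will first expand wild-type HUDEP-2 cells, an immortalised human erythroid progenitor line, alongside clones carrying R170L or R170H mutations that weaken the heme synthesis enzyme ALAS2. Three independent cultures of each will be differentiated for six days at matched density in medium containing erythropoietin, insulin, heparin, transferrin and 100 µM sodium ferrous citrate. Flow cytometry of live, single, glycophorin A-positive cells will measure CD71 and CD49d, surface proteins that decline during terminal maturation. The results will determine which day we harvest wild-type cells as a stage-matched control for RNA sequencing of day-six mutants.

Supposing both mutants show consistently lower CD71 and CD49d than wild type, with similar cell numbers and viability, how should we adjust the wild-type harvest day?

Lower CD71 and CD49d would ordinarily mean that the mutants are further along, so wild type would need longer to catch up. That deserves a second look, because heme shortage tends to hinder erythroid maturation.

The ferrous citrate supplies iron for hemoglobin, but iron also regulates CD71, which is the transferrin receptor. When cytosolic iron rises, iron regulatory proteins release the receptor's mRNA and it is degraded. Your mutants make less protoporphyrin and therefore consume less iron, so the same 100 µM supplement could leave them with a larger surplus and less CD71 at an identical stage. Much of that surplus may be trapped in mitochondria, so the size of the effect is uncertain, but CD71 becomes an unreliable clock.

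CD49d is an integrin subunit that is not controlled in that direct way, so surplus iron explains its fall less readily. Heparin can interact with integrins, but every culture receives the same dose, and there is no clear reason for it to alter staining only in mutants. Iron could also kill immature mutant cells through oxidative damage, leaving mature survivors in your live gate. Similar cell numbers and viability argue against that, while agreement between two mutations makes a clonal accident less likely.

Does escaping direct iron control make CD49d a trustworthy clock, though? Its decline marks maturation in cells that make heme normally, and yours do not. Heme shortage alters translation and transcription broadly, while surplus iron can stress cells without killing them. One defect could therefore lower both proteins at an unchanged or earlier stage. Both mutants share that defect, so their agreement would simply repeat the bias. Nothing in these measurements separates that possibility from a real lead. You need a measure that does not depend on surface expression, and the shrinking and condensation of the nucleus provide one.

Do not move the harvest later on this result. Bank wild-type RNA and cytospins daily from day four to day eight, and sequence the day whose morphology best matches the day-six mutants. Score the slides blind, and disregard cytoplasmic colour because it depends on heme. I am fairly confident that the markers cannot settle the direction, and the right harvest may well prove earlier than day six.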